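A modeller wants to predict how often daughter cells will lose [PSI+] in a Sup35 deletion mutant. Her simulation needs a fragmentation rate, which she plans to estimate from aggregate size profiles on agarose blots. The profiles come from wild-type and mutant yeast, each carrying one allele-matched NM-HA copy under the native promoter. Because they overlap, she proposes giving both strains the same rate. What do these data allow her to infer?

Size reflects growth and fragmentation, and incorporated NM may alter either. Write size as L(allele, tracer). Her blots measure L(mutant, NM) − L(wild type, NM), whereas her model needs L(mutant, none) − L(wild type, none). These agree only if NM shifts both strains equally. Even matched, single-copy NM can instead erase the difference, though this is established for just one deletion.

She should therefore fit profiles from tracer-free strains at matched Sup35 levels. Any necessary tag belongs on full-length protein shown to preserve that comparison. Meanwhile, equal rates remain an assumption.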